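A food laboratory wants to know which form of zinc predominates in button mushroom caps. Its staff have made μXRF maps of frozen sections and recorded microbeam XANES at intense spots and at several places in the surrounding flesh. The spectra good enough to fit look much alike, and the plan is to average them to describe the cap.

That average could name the wrong dominant ligand, because it may describe only zinc-rich flesh. The reason follows from how the signal arises.

At a given thickness, a pixel's net fluorescence is roughly proportional to its zinc concentration. A usable spectrum requires some minimum signal, so every accepted point lies above a concentration threshold, even outside the spots. Agreement among those points places no constraint on the chemistry below it.

To find the range actually sampled, mark each point on the map's intensity histogram, allowing for thickness, and label it high, moderate or low. Since counts track the amount of zinc, that range's share of the metal in a representative map is

w = (background-subtracted counts in pixels within the range) / (total background-subtracted counts).

Let a species make up fraction f of that zinc and f_rest of the remainder. Adding the two contributions gives

f_bulk = w × f + (1 − w) × f_rest.

The unmeasured f_rest can run from 0 to 1, so f_bulk lies between w × f and w × f + 1 − w. If w were 0.25 and f were 0.8, the species could account for 20% to 95% of the cap's zinc. Extra points in the same range leave w, and thus that gap, unchanged.

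A bulk spectrum closes the gap because it includes the dilute zinc in proportion to its amount. Measure bulk XANES on matched caps, frozen or intact to limit changes in binding, and base the answer on it. Fit bulk and point spectra with identical standards and calibration, and check coordination with EXAFS. Then try to reproduce the bulk as a mixture of the point spectra. Success supports using them to describe the cap, while failure suggests a missed pool or a preparation artifact.

Mushrooms need not show a difference, but without bulk data, report only local speciation and loading, and leave the whole cap undetermined.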